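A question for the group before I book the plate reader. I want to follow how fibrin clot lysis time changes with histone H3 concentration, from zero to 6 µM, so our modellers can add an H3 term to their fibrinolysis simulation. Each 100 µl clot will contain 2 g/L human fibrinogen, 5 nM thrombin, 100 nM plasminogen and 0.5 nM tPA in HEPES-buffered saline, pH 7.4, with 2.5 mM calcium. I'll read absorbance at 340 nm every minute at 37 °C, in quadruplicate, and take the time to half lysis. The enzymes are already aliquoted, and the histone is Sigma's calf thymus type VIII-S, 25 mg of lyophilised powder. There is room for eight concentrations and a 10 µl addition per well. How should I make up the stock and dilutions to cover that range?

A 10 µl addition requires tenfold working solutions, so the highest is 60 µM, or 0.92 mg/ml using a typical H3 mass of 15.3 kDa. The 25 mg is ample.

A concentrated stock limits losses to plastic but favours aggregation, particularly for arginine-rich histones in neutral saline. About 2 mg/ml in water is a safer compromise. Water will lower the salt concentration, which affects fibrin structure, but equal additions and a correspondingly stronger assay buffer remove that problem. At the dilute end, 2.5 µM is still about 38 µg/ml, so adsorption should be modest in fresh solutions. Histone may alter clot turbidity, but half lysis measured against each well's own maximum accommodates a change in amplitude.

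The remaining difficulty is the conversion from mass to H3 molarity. Dividing by 15.3 kDa counts every milligram as H3. If a tissue fraction is only partly H3, every dose is overstated, and the simulation also credits H3 with whatever the remainder does to the clot. Rescaling the axis could correct the dose but never the attribution.

No calculation reveals how serious that is for this bottle. What the limited experimental evidence on type VIII-S suggests is that it can consist mainly of H4 and H2 variants, with little H3. That may not describe every lot, and LC-MS/MS would show what yours contains, but as it stands it should be dosed by mass and called mixed core histones. It cannot supply the term your modellers want.

Set it aside and book the reader once you have purified recombinant H3. Dissolve 0.5 mg, by stated protein content, in 250 µl of water. On the day, mix 115 µl with 135 µl of water for 60 µM. Bring 0, 2.5, 5, 10, 20, 30, 45 and 60 µl of this to 60 µl each with water. Add 10 µl per well, with the other 90 µl at 1.11 times assay strength and thrombin going in last. The clots will then contain 0, 0.25, 0.5, 1, 2, 3, 4.5 and 6 µM H3.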